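Can plankton change their diet because a scientist changes databases? They can appear to. Feeding modes predicted from seawater RNA may switch seasonally with one reference collection and stay constant with another, probably because missing references make active genes look silent. Resampling the reads never exposes this.

The difficulty is general: repeating a calculation cannot test a choice that every repeat shares.

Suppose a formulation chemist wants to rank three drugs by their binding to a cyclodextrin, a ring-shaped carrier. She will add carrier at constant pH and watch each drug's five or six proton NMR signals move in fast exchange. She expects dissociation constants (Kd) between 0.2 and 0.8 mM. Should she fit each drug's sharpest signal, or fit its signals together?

Choosing a proton resembles choosing a database, because the resulting error bar says nothing about the alternatives. Protons on one molecule can yield Kd values different enough to reorder the candidates, so she risks confidently advancing the wrong drug.

The remedies differ, however. Disagreements between the plankton databases are best treated as unresolved, whereas a joint fit has support for cyclodextrin complexes in this range. It favours large shifts, and extreme values often come from small or nearly linear ones.

She should take the second route, after fitting each proton alone to see whether they disagree. Unless large, saturating shifts conflict, which calls for separate reporting, she should rank by the shared Kd and display the individual values beside it. She should then omit each proton in turn, name a winner only if it stays ahead, and confirm an important choice by calorimetry.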